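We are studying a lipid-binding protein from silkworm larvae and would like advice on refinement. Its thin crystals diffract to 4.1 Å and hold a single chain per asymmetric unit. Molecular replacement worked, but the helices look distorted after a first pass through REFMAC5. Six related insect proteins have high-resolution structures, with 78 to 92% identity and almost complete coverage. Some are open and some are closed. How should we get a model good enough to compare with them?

The usual response is to add every safeguard at once: riding hydrogens, a small fixed X-ray weight, and homologue plus jelly-body restraints. Each choice can leave you worse off. Beyond 3 Å, hydrogens generally lift R free by roughly half a percentage point even though they add no parameters. Fixed weights usually lose to automatic weighting, and the two kinds of restraint tend to work better in succession.

1. Specify MAKE HYDROGEN NO and automatic weighting for all jobs.
2. Confirm that each reference has at least 75% coverage and identity, with over 85% identity preferred. Order them by the sum of global and local r.m.s.d. to your model, smallest first.
3. Prepare ProSMART restraints and refine for 40 cycles with jelly-body disabled. Enter EXTERNAL WEIGHT SCALE 10, EXTERNAL WEIGHT GMWT 0.02 and EXTERNAL DMAX 4.2. This draws your helices towards the reference geometry.
4. Continue from those coordinates for 20 cycles with no external restraints and jelly-body sigma 0.01, allowing them to adapt to your data.
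5. Do this for the nearest one, two and three references, the most different one, two and three, and all six. A different conformation can rescue a poor start. Also try backbone hydrogen-bond restraints, and jelly-body on its own.
6. Keep the run with the smallest Q = R free + c × (best MolProbity percentile − that run's percentile). Calculate c as the R free range divided by the percentile range, using zero if all percentiles match.
7. Check that the Ramachandran statistics have improved, and rebuild where difference density demands it. If progress stops, redo molecular replacement with another conformation.

Hope for R free to drop two or three points, remembering that picking a winner flatters it slightly. The hydrogen penalty is unexplained, concerns R free rather than clashscore, and may differ in newer releases. Two otherwise identical runs will show whether it affects you.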